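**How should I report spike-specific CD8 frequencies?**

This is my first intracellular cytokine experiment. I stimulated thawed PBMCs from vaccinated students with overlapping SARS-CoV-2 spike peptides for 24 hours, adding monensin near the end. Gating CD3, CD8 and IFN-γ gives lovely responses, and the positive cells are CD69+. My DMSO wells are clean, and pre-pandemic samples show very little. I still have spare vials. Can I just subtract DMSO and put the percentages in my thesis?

**Best answer**

Those percentages are probably too high. During 24 hours of culture, the IFN-γ made by spike-specific cells stirs up bystanders, namely mucosal-associated invariant T (MAIT), γδ and NK cells. Together they can become most of the IFN-γ+ population.

None of your controls rules this out. Bystanders need a real response to get going, so they are largely silent in DMSO and in unexposed people, just as memory responses are. They also become CD69+.

MAIT cells matter most to you because they are usually CD8+. With f as their share of that gate:

Apparent response = (1 − f) × conventional response + f × MAIT response.

Suppose f is 8%, a tenth of MAIT cells respond, and the true response is 0.3%. You would report about 1.1%.

Thaw your spare vials and do the following.

1. Stimulate for about eight hours if possible. If you go longer, steps 3 and 4 are essential.
2. Keep live, single CD3+ lymphocytes, which takes care of NK cells.
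3. Throw out TCRγδ+ events.
4. Throw out MAIT cells using MR1/5-OP-RU tetramer or the Vα7.2+CD161-high combination. You need both antibodies, because ordinary T cells can express either marker. Dropping Vα24-Jα18+ invariant NKT cells is optional.
5. Now gate CD4 and CD8, and divide each IFN-γ+ count by its cleaned parent count.
6. Apply these gates to DMSO and subtract.

Afterwards, look at which lineages the IFN-γ+ events belong to and how far exclusion shifts each student's result. Make sure MAIT frequencies match between wells, as downregulated markers could hide them. Run a few donors at both durations too, since the onset between eight and 24 hours is not well defined.

If you remain unsure, pretreat with 10 μg/ml anti-CD119 to block the IFN-γ receptor. Relative to an isotype control, bystanders should fade while conventional cells keep responding.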